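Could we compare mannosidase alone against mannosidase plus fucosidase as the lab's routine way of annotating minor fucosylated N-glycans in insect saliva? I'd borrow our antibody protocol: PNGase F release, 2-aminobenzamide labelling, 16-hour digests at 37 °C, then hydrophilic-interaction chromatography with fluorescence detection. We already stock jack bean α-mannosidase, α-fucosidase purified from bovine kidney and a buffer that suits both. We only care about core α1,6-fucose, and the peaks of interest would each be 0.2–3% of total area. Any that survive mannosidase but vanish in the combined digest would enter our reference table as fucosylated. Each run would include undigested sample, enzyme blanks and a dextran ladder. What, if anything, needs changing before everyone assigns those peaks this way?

Fluorescence registers the label on each glycan's reducing end, and retention mostly reflects size and polarity. A vanished peak therefore tells me that something altered the glycan, without identifying which sugar came off.

Could I miss real targets? PNGase F won't release glycans with core α1,3-fucose, including difucosylated cores, so the table covers only cores with α1,6-fucose alone. Fucosylated glycans with exposed mannose will move with mannosidase, but their trimmed products should still respond to fucosidase. Those are limits on coverage rather than false assignments.

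What else could remove a peak only in the combined digest? Bovine kidney fucosidase also cleaves some antennal fucose linkages. More seriously, it comes from tissue rich in other lysosomal glycosidases. Trace hexosaminidase, for example, could uncap a nonfucosylated glycan and let mannosidase trim it further, giving exactly my scoring pattern. I don't know that our stock is contaminated, but over 16 hours even slight side activity could consume a 0.2% peak. Success on abundant, well-characterised antibody glycans doesn't exclude that with unfamiliar insect structures.

Would the controls catch it? Enzyme blanks have no substrate, undigested sample has no enzyme, and the ladder only calibrates retention, so none would. Looking for the product one fucose smaller would help, but at these abundances it could hide beneath a larger peak. Repeating the digest would simply repeat the error.

I won't adopt disappearance with this preparation as the rule. I'll switch to a recombinant fucosidase selective for core α1,6 linkages, checking under our 16-hour conditions that it shifts a labelled core-fucosylated standard while sparing nonfucosylated and antennally fucosylated ones. Before a peak first enters the table, I'll also require a matching product one fucose smaller, confirmed by mass where the chromatogram is ambiguous.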